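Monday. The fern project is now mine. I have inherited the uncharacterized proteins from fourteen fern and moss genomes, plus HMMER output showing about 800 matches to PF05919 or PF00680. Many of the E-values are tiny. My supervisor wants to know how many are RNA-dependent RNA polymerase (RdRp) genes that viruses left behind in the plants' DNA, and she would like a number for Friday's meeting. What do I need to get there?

A tiny E-value only tells me that a protein resembles whatever went into the profile. For these two, that has included maturases and other reverse transcriptase (RT) relatives, and plants carry plenty of those. Most of my list could be RTs, and simply taking the top scores would not settle it.

So the main job is to make a tree of each source alignment and locate the RdRp and RT groups from their known members. Assuming both turn up, I will build a profile for each, score all 800 proteins twice, and keep those where RdRp bits minus RT bits is positive. I will hold back some known enzymes of each kind to see which differences amount to ties.

Then I will drop anything with a strong RT BLAST match or an RT-like PalmScan core. The rest need two more supports, perhaps a PalmScan RdRp core and BLASTP above 50 bits against a known RdRp. My final tree must include RTs, or everything will land beside a virus. Calling a survivor endogenous also requires host flanking DNA.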